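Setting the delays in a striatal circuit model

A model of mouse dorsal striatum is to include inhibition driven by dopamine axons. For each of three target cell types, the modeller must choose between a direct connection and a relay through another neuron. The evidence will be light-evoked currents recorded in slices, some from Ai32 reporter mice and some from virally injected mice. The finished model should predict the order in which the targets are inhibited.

Sort the recordings by expression route before estimating any delay. These currents begin later with Ai32 than with viral channelrhodopsin, so a cell type sampled mostly in reporter mice can acquire a relay that does not exist. Weaker expression is the probable reason, though an effect of either route on terminal excitability or release has not been excluded. The procedure is the same in either case.

Begin by matching conditions. One workable choice, with no proven advantage over others, is a 1 ms wide-field flash of 473 nm light at 5 mW/mm², delivered every 30 seconds at 32–34°C. Add 10 μM NBQX and 10 μM R-CPP to block fast glutamate transmission, and 2–5 μM CGP55845 to block GABA-B modulation. Matching removes other sources of variation but leaves the route offset intact.

Next, measure the interval from flash onset to current onset in individual sweeps. For each cell, calculate the mean and the standard deviation, which is its jitter. Analyse these separately. Dorsal striatal jitter is low with both routes, and adding a constant to every sweep leaves a standard deviation unchanged, so tight timing gives no licence to pool.

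Then record a known monosynaptic connection with each route, under the same conditions. For every target, calculate:

Excess delay = target mean latency − same-route reference mean latency.

An excess near zero with low jitter supports a direct connection, although it does not prove one. A late but consistent response is insufficient evidence for a relay. A late response with more jitter and failures than its reference suggests marginal stimulation or a polysynaptic path, and varying the light power is the first thing to try.

Finally, assemble the parameters. Amplitude, kinetics and rundown are similar between routes for these currents and may be pooled. Take the wiring and the order of inhibition from comparisons made within a route.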